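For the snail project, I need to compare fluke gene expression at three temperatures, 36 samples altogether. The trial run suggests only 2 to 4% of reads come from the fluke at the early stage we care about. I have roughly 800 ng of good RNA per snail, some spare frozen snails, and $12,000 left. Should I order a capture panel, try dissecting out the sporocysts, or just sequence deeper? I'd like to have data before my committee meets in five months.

I'd sequence deeper. At 2 to 4%, 150 million read pairs per snail gives 3 to 6 million fluke pairs, enough for differential expression of moderately and highly expressed genes with twelve replicates per temperature. That's 5.4 billion pairs, or roughly two NovaSeq X 25B lanes. Budget around $6,000 to $7,000 for sequencing and $3,000 to $4,000 for libraries, but get quotes now because prices vary.

Make stranded poly(A) libraries from 300 to 400 ng, keeping the rest, with unique dual indexes and temperatures balanced across prep batches. Run all 36 on one lane first, check fluke fraction and duplication, then rebalance for the second. You could reasonably have counts in two months. Map to snail and fluke together, and normalize on fluke counts alone, since temperature may change parasite load.

Capture becomes better if the fraction turns out below about 1%, or you expect many more samples. Design, synthesis and testing could take two to three months, though your existing libraries could go straight into it.

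I'd skip dissection, because early sporocysts are hard to find and thawing damages RNA. It makes more sense with fresh snails at later stages. Use your spares to test the library prep instead.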